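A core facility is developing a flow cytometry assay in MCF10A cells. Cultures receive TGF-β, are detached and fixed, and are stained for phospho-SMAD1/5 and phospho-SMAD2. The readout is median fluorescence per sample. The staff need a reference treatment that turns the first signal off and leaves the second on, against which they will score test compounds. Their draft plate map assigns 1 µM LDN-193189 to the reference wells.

**1. Will the proposed wells represent a fully inactive SMAD1/5 arm?**

Probably not. This concentration abolishes the response to BMP4 but only lowers the response to TGF-β. A cytometer shows the remainder as a modest shift in fluorescence, easily mistaken for background. Defining that level as zero would exaggerate the effect of test compounds. The cause may be that drug-bound ACVR1 continues to recruit SMAD1/5, allowing neighboring TGFBR1 to phosphorylate it inefficiently. That mechanism has not been proved, and the size of the remainder must be measured locally.

**2. How should the staff build a better reference?**

They should supplement 1 µM LDN-193189 with 0.125–0.25 µM SB-431542. This works because SMAD1/5 phosphorylation yields to TGFBR1 inhibition more readily than SMAD2 phosphorylation does.

They begin by fixing samples at several times to find the peak, typically about an hour, so that natural decay is not counted as inhibition. They then run unstimulated cells beside TGF-β samples given vehicle, either inhibitor, the pair across several SB-431542 doses, or 10 µM SB-431542 to extinguish both signals. BMP4 samples with and without LDN-193189 establish that the compound works.

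For each channel, they normalize the medians consistently and calculate (inhibited − unstimulated) / (TGF-β alone − unstimulated). The reference is the pair with the least SB-431542 that gives approximately zero for phospho-SMAD1/5 and approximately one for phospho-SMAD2. Each new cell line needs its own titration, as the starting range rests on a few mammary lines.

**3. How can they verify selectivity without the cytometer?**

They can blot matching lysates for both phosphoproteins and measure target transcripts. ID1 and ID3 should be much less inducible, while the SMAD3 target JUNB should still respond. A weakened JUNB response calls for less SB-431542. Any cell behavior later attributed to this arm is best confirmed by deleting SMAD1 and SMAD5, since protein left after knockdown can conceal a requirement.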